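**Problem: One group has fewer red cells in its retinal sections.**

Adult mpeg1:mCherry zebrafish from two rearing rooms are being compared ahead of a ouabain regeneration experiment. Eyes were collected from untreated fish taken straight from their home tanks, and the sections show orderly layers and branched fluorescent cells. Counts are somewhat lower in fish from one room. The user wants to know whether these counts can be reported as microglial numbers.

Such counts arise when cells make enough mCherry to be seen, so they are reliable when nearly all target cells express it. That condition fails in the first days after a destructive lesion, when many apparent macrophages are unlabelled and an L-plastin count with Mpx and H&E checks is needed. These eyes came from untreated fish. In uninjured retina the reporter marks essentially every leukocyte, so go ahead with the red-cell counts. Use matching regions and imaging settings, average the sections for each fish, and compare the groups as usual.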